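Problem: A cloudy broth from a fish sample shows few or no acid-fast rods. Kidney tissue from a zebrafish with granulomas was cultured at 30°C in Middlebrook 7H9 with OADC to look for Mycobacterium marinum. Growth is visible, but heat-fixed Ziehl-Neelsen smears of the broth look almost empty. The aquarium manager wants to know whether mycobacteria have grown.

Repeat the smear, adding UV-C exposure between heat fixation and staining. Heated albumin holds cells poorly, so the rods may have washed off. Irradiation makes the same albumin, supplied by OADC, grip them firmly.

Dry a thin drop, fix it for 2 hours at 65°C, and leave it bare and face up beneath the germicidal lamp of a closed biosafety cabinet for at least 4 hours. Ten minutes in a crosslinker at roughly 3.5 mW/cm² also serves. Check retention and color against a paper-covered duplicate, and assume that both slides carry live organisms.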